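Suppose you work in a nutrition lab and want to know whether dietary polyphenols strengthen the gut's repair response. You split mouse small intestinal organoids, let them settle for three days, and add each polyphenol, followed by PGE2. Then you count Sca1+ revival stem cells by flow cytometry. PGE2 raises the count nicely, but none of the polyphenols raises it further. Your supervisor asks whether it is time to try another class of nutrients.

Before you answer, think about what happened while those cultures settled. YAP, which drives the revival state, switches on by itself for roughly the first 72 hours and then fades. If a polyphenol can only keep YAP going, you gave it almost nothing to work with. "But my control worked," you say. Yes, because PGE2 works early or late. It cannot tell you whether enhancement was still possible.

So run it again, earlier. Plate on Day 0, and add polyphenol or vehicle on Day 1. Refresh on Day 2 with or without 500 nM PGE2, using less if the response saturates. On Day 3, measure the Sca1+ percentage of live cells. Controls of the same age take care of the splitting background. For each biological replicate, calculate (combination − PGE2) − (polyphenol − vehicle), and look for consistently positive values. Bring along 500 µM melatonin as a reference enhancer.

The evidence for this timing effect rests on melatonin alone, so check your own compounds by comparing early and late addition with equal exposures.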